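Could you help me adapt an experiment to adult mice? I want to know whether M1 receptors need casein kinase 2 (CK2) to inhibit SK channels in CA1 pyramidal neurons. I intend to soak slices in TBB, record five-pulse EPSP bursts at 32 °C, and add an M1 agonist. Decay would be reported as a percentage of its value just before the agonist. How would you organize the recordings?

Begin by finding out what TBB does to your starting point. In juvenile rat slices at room temperature, the CK2 inhibitors TBB and TMCB lengthen EPSP decay by about 20–40%, and TBB does so even with SK channels blocked. The agonist can then look ineffective in TBB while still removing about half the somatic SK current. Your percentages would conceal the altered baseline. Findings vary among laboratories, and warm adult mouse tissue needs its own check.

Compare pre-agonist decay in milliseconds after TBB and after matched vehicle incubation, at similar membrane potentials and EPSP amplitudes. If the confidence interval rules out a meaningful shift, keep your percentages and confirm any block with a chemically unrelated inhibitor. If decay is slower or the interval is wide, a missing agonist response is inconclusive.

In that case, test the somatic channels directly:

1. Give slices at least an hour in vehicle, 10 μM TBB or 10 μM TMCB.
2. Obtain perforated patches with 80 μg/ml gramicidin, with 1 μM TTX and 10 μM XE-991 in the bath.
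3. Hold at −50 mV, step to +10 mV for 100 ms, and measure the tail on returning to −50 mV.
4. Collect tails at baseline, in agonist and finally in 100 nM apamin.
5. Subtract the tail in apamin from the other two, then divide the agonist value by the baseline value.
6. Compare these fractions across groups, with confidence intervals. If CK2 is required, inhibiting it should bring the fraction toward 1.

This assay has not been compared with spine measurements, so apply its answer to the soma only. For synapses, suppress CK2 by another means and repeat the baseline comparison. If that slows decay too, draw no CK2 requirement from a lost response. If it clearly leaves decay unchanged, run your EPSP experiment with it.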